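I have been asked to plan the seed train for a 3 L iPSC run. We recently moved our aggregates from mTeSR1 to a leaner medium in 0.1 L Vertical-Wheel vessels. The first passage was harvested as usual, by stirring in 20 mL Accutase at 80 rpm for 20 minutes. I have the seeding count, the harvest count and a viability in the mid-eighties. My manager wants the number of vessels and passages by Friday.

Every stage of this plan multiplies growth by the fraction recovered, and my harvest count cannot separate the two. After a medium change, stirred dissociation can lose roughly a third to two thirds of the cells while viability looks fine. Cells that burst or get caught in released DNA never reach the counter. If I lose half at each of three stages, I finish with an eighth of what I could have had.

So I need recovery first, from an expendable vessel run beside one in mTeSR1.

1. Before settling, I will draw 3 mL with all aggregates suspended, at about 40–60 rpm, and record the volume left.
2. I will pellet the sample and give it 1 mL Accutase for 20 minutes at 37°C, flicking every five minutes and triturating only at the end. The mean of three counts, divided by three, is the culture density.
3. I will harvest the vessel normally, looking for even turbidity and noting strings, leftover aggregates or oddly clear liquid.
4. I will calculate recovery as 100% × (harvested cells/mL × resuspension volume) / (culture density × remaining volume).
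5. I will judge it against a limit set from replicate mTeSR1 harvests.

The tube and vessel get equal enzyme time, so a much better tube yield would point to shear, and a shorter digestion might not help. I would then compare slower stirring, gentle dissociation outside the vessel, and several Pluronic concentrations during culture. Shear is only a hypothesis and those remedies are untested, so we would stay in mTeSR1 until one worked.

On Friday I can offer a provisional plan based on mTeSR1. The new medium gets its own once recovery, fold expansion and morphology hold for at least three vessel-to-vessel passages with the intended harvest, and log cumulative expansion rises linearly with time.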